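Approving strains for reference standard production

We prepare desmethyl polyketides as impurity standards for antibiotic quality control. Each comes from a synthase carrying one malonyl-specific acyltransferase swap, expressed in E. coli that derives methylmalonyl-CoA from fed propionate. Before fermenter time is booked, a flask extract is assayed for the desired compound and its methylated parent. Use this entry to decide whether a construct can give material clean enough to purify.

1. Never reject a construct on propionate-only results. Native malonyl-CoA is so scarce beside the boosted methylmalonyl-CoA that a sound construct can make mostly parent compound.
2. Move it into a host expressing Rhizobium trifolii matC and matB. These import malonate and convert it to malonyl-CoA, so the feed does little without them.
3. Grow in rich defined medium to OD600 0.6, cool to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate. Harvest after six days. Propionate stays because the unchanged modules depend on it.
4. Include flasks lacking the genes, the malonate or both, to show what causes any gain.
5. Record both titres and their molar ratio, because losing parent also improves the ratio.
6. Base approval on the supplemented flask. A shift exceeding a hundredfold is possible, but few domains have been checked and yields may remain low, so size the batch from your own titre.
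7. If the ratio hardly changes, measure malonyl-CoA by LC-MS, since failed supplementation can resemble a poor enzyme.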